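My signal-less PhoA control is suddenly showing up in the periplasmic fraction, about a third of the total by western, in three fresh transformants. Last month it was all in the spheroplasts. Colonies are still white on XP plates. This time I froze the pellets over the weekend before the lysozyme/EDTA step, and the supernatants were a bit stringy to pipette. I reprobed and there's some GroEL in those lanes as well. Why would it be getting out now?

It's almost certainly leaking from broken cells. Freezing and thawing damages the inner membrane, so cells lyse during the lysozyme/EDTA step. The stringiness is chromosomal DNA, GroEL confirms cytoplasmic contamination, and the white colonies suggest that PhoA is still staying inside living cells.

Repeat with fresh, mid-log cells. Resuspend gently in cold 30 mM Tris pH 8 with 20% sucrose, add 1 mM EDTA and about 100 µg/mL lysozyme, and leave on ice for 10 to 15 minutes. Add magnesium chloride to 10 to 20 mM to stabilize the spheroplasts, spin at about 5,000 g for 10 minutes, and leave a little supernatant behind. To confirm the cause, freeze and thaw half the pellet and process it alongside. Load equal cell equivalents and probe for GroEL and a periplasmic marker such as DsbA.

If fresh cells also release GroEL, the spheroplasting is too harsh. Remake the sucrose buffer, shorten the incubation and avoid vortexing, or switch to cold osmotic shock without lysozyme.

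Repeat any test constructs from that frozen batch too, since their export will be overestimated. When you need a weekend stop, fractionate first and freeze the fractions. If you also measure activity, include 1 mM iodoacetamide in the buffers, because cytoplasmic PhoA can fold and become active after harvest.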